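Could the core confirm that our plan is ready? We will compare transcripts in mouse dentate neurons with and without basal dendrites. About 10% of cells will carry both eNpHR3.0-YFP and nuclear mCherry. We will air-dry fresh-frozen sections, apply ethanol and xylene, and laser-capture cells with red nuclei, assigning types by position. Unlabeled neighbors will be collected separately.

Carryover from adjacent cells is the familiar objection, but your neighbor samples let you assess it. My concern is that an indirect clue replaces direct observation after harsh processing. Tightly retained signals often come through such treatment. The exon junction complex, for instance, grips RNA so securely that it can still be recovered with it after strong detergent washes.

Your retained signal is the YFP. Ignoring it and guessing shape from position would mix the groups and shrink real differences.

Please change the selection step. Multipass transmembrane fusions such as eNpHR3.0-YFP still display somata and dendrites after drying, ethanol and xylene. Embed the tissue fresh, but you won't need to keep sections frozen until dehydration, as soluble reporters require merely to mark somata. Send one unfixed brain for a full rehearsal at 10–12 µm. We will then classify cells by their YFP dendrites at 40× and capture them before they fade.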